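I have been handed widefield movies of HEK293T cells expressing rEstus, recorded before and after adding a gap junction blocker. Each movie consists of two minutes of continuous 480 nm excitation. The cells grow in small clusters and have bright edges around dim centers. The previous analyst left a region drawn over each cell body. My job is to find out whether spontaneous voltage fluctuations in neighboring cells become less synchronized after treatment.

I first need to decide whether the existing regions will do. Cell-body regions cause trouble when F480/F400 is converted to absolute voltage, because internal sensor can be bright at 400 nm despite a dim center at 480 nm. That inflates the denominator by a different amount in each cell.

These movies use only 480 nm, and my question concerns synchrony. There is no 400 nm denominator to contaminate, and a steady contribution from the interior would not change a correlation coefficient. I will keep the cell-body regions.

I do need to trim them wherever they include a neighbor's membrane, since shared light would look like coupling. Then I will drop the first second or so for photoswitching, subtract background, correct slow bleaching, and express each trace as ΔF/F. I will calculate the correlation for each adjacent pair over equal time windows before and after the blocker. Distant pairs will help reveal any common lamp flicker. My report will describe changes in correlation and will make no claims in millivolts.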